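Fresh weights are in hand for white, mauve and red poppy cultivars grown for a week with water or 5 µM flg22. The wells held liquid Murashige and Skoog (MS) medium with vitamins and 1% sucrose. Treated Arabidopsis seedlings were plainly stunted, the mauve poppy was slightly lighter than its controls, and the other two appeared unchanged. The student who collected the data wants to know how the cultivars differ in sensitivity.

A lighter seedling is the end of a chain with three links. The peptide must be active, the plant must perceive it, and that perception must slow growth in the medium provided. Breaking any link gives the same unchanged weight.

Stunted Arabidopsis establishes the first link. Blaming the second requires establishing the third, and here it is doubtful. Arabidopsis slows down even in 1% sucrose, whereas a responsive poppy may keep growing normally. Uneven masking can also make similar cultivars look different. Supplied sugar might pay the growth cost of defence, but that mechanism is untested, and the evidence for sugar as the cause is slim.

The required experiment therefore removes sucrose while checking that its removal matters.

1. Germinate on solid MS for two to five days. This stage can include 1% sucrose.
2. Use 24-well plates containing 500 µL per well of liquid MS with vitamins at pH 5.7. Give each cultivar water or 5 µM flg22 without sucrose, and include a matching pair at 1% as a pilot.
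3. Grow for five to seven days under 16-hour days at 23–25 °C. Use one MS strength and refresh neither medium, so that only sugar differs.
4. Weigh eight or more seedlings per treatment, then repeat independently.
5. Because baseline size varies with cultivar, medium and experiment, compute 100 × (1 − mean treated weight / mean mock weight) separately for each combination.

Compare cultivars in the medium that supports healthy mocks and repeatable inhibition, probably the sucrose-free one. A reduction of around a quarter is a normal poppy response. If white and red now match mauve, the original difference should be reported as medium-dependent.

If a cultivar remains unchanged, examine the second link directly. Measure its reactive oxygen burst, using leaf discs with luminol or roots with Amplex Red, before calling it insensitive.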